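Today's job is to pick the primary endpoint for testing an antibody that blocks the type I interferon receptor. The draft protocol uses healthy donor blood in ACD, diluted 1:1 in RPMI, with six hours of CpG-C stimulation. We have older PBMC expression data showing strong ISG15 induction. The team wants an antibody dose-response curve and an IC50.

An IC50 needs a response to inhibit, so first I must ask whether this blood will make interferon. CpG-C is an oligonucleotide. Under these conditions I should expect mainly IL-1/NF-κB genes, with little or no interferon signature, whatever our PBMCs did. A good antibody could then give a flat curve. Swapping in ORN-8L would carry the same risk.

I will propose R848, since it and the other small molecule, R837, do induce interferon in this format. R848 will bring inflammation too. If the team requires TLR9, we can use PBMCs.

Findings vary between laboratories and the cause is unsettled, so I want a pilot before spending antibody. I will titrate CpG-C in blood and PBMCs from the same donors, with R848 to check interferon production and IFN-α to check responsiveness. I will calculate the percentage of IFIT1, ISG15, MX1, and RSAD2 induced at least twofold over each donor's unstimulated well, scoring inflammatory genes separately. Only a stimulus that reliably raises the interferon set goes into the antibody titration.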